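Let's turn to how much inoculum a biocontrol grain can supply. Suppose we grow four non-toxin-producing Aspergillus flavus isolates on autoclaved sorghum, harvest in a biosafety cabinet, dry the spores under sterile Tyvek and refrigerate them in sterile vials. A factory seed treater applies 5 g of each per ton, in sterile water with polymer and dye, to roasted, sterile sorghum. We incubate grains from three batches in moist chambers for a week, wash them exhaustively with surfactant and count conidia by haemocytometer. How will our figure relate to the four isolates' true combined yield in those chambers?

A haemocytometer counts conidia without identifying their parent, so the first question is whether other organisms could contribute. Wild A. flavus would be indistinguishable from the intended isolates, while bacteria or other moulds could compete for the grain. The spores are grown on autoclaved substrate, harvested in a cabinet and kept in sterile containers, which leaves the factory treater as the main opening.

The size of the inoculum puts that opening in perspective. Four isolates at 5 g per ton supply about 20 micrograms of spores per gram of grain. At roughly ten to a hundred billion conidia per gram of powder, that is a few hundred thousand to a few million per gram, or thousands on every kernel. To claim an appreciable share of the yield, a wild strain growing at a similar rate would have to arrive in comparable numbers. Stray dust on sterile grain is unlikely to come close. Bacteria would not be counted as conidia, and any reduction they caused would be a real reduction in the chamber's yield.

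The coating itself will also be washed into the count. However, a week of growth should give very roughly a billion conidia per gram, so the applied spores represent well under one percent.

Recovery is the remaining concern, because these conidia are hydrophobic and form chains. Exhaustive washing with surfactant addresses this directly. Some will remain in crevices or on the chamber walls, and clumps may be undercounted, but these are modest losses.

The figure should therefore be a good estimate of the four isolates' true combined conidial yield in those chambers, within ordinary counting error of roughly 10 to 20% and perhaps slightly low. It represents their total, without showing how much each isolate contributed.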